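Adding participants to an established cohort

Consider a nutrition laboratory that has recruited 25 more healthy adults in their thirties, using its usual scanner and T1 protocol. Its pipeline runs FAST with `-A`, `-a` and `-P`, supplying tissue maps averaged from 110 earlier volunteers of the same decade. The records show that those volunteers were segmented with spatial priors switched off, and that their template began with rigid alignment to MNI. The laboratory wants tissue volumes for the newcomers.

Before reusing inherited priors, establish how their source images were classified. When FAST starts from standard MNI tissue priors, its outputs can share a systematic error, part of which is handed on to any average made from them. Priors with that history should be replaced.

In this example, the source segmentations used no spatial priors. The rigid alignment merely set the template's position and orientation and contributed no tissue probabilities. The maps also match the recruits in age, so the existing pipeline is appropriate.

Processing follows the normal routine. Correct each new scan for intensity bias and extract the brain. Register the laboratory template to it, pass the resulting matrix with `-a`, and name the three tissue maps with `-A`. Retain `-P`, which keeps the priors working after initialization. Inspect the output for extraction and registration failures, then obtain each tissue's volume by multiplying the total of its partial volume map by the volume of one voxel. The earlier volunteers need no reprocessing.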